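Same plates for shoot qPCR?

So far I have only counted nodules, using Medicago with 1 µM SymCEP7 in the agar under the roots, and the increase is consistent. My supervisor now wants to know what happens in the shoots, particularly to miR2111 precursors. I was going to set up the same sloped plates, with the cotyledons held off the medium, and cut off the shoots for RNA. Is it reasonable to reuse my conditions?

Best answer: Yes, reuse them. A root concentration becomes a problem when you apply it to the shoot, where 1 µM SymCEP7 suppresses nodulation and 10 nM promotes it. You are only harvesting the shoot. The peptide still enters through the roots, so keep the dose that produces your phenotype.

1. Prepare peptide and water plates together, with several independent plates per treatment and harvest.
2. Sample at 48 hours and again a day or two later, because entry into the root vasculature alone takes about two days.
3. Harvest at the same time of day, pool the shoots from each plate as one replicate, and freeze them immediately.
4. Extract RNA, treat it with DNase and run RT-qPCR, including controls without reverse transcriptase.
5. Subtract the mean Ct of validated reference genes from the precursor Ct, then compare these values between treatments at each harvest.
6. Inoculate spare plates after at least 48 hours on peptide and count nodules 14 days later, to confirm that this batch behaved normally.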